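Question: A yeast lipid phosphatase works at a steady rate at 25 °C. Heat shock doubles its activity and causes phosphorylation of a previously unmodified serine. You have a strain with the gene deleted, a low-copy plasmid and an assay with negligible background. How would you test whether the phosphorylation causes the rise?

Model answer: Interference from chromosomal enzyme is no concern, since the gene is deleted.

The test does require replacing a residue while leaving its other duties intact. Where functions share a structure, several can fail together, making the targeted one seem indispensable. A mutation used to separate the gene regulator YAP from its partner TEAD also weakens its association with another partner, SRF, so TEAD is credited with responses that don't need it. Here, a replacement that crippled catalysis would abolish the heat response whether or not phosphate mattered.

Side-chain resemblance is an unreliable guide: at Ser-505 of phospholipase D1, alanine reportedly eliminates basal activity, while glutamine retains it. I would therefore build both and assay them at 25 °C, at matched expression. For each, I would calculate (mutant − vector)/(wild type − vector), and choose one scoring near one before examining any heated samples. Only that mutant would go forward to the heat-shock comparison.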